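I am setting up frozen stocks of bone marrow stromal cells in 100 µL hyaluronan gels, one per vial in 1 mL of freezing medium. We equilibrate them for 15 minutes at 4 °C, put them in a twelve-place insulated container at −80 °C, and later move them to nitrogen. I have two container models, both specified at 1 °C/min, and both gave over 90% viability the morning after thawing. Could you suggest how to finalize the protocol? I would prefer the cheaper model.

Record the temperature inside a vial in each container before choosing. Despite matching specifications, one may finish cooling in a third of the time the other takes. Your staining cannot rule that out, because damage may emerge only later as weak secretion, arrested growth and rising death.

1. Fit a logging probe rated for −80 °C into a dummy vial containing your working volume of freezing medium. Fill the other eleven places and seal the lid around the wire.
2. Follow your real procedure, including the 15 minutes at 4 °C. Take readings every one to five minutes until the temperature levels off. Do about four runs per model.
3. Plot the runs and divide temperature drop by elapsed time between −10 and −40 °C. That stretch should last about half an hour. A whole-run average misleads because cooling slows near freezer temperature.
4. Require a gradual, repeatable decline, and be wary of reaching −80 °C inside an hour. If a model is too fast, reject it or add insulation or thermal mass and measure again.
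5. Write the load, starting temperature and freezer position into the protocol. Use the slowest run to set the minimum hold before nitrogen transfer. Remeasure if the load or freezer changes.
6. Freeze pilot gels, thaw them, and allow a day of recovery in culture. At 24 and 96 hours after thawing, compare dead fraction, cell number, spreading and VEGF or IL-8 with unfrozen gels from the same batch.
7. Measure the gels and multiply density by volume to obtain total cells. Contraction alone can raise density by around half.

Choose the cheaper model if its curve is sound, viability holds, growth resumes and the secreted factor accumulates, even if it stays below unfrozen levels. The evidence in hydrogels is narrow and does not fully separate cooling rate from container or batch effects, which is why your own pilot matters.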